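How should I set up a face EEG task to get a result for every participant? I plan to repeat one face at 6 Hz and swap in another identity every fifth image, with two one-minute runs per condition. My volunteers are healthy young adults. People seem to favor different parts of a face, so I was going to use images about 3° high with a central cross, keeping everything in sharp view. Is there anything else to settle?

Yes, go up to at least 6.7°, roughly where individual detection tops out. Tiny faces cost you much of the identity signal and do not evidently equalize fixation positions. With your setup, expect to miss about half your volunteers. Across five positions, only about one in seven would pass them all.

For a conservative forecast, raise the per-condition detection rate to the number of conditions. Small faces give about 0.6^5, or 8%, whereas adequate ones give about 0.85^5, or 44%. These are rough guides, so run a pilot.

Test several positions if you can. Otherwise, put the cross just below the nasion, the dip between the eyes. The case for that spot is not firm, and you should still expect roughly 15% to need retesting elsewhere.

To score each person, pool occipitotemporal channels and add up spectral segments around the group's oddball harmonics, skipping 6 Hz multiples. Take about 20 neighboring bins as noise, leaving out the adjacent and two most extreme, and require z = (target − noise mean)/noise SD > 1.64. Do not let a clear 6 Hz peak reassure you, because undersized faces produce one too.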